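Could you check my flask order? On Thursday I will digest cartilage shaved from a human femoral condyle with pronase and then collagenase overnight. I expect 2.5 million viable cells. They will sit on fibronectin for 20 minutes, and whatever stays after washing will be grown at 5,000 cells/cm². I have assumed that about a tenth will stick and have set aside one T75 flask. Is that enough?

Yes, one T75 is a sensible plan. Assuming a tenth causes trouble with fresh nasal septal digests, where about half the cells can attach, and the resulting bulk culture has shown no matrix advantage over unsorted cells. Your tissue comes from a femoral condyle, so it is articular cartilage, and roughly 10% is the appropriate starting figure.

Go ahead as you intended.

1. Multiply 2.5 million by 0.10 to get 250,000 expected attached cells.
2. Divide by 5,000 cells/cm² to get 50 cm². A T75 has room for up to 375,000 cells at that density, although two T25 flasks would match your estimate more exactly.
3. On the day, pool the supernatant and washes, count them, and subtract that count from your viable input.
4. Compare the answer with microscope counts of attached cells, since anything lost in handling will look like attachment. Seed according to the checked number.

Attachment results are mixed between laboratories and depend on digestion, coating and washing, so use Thursday's count to confirm the figure for later orders.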